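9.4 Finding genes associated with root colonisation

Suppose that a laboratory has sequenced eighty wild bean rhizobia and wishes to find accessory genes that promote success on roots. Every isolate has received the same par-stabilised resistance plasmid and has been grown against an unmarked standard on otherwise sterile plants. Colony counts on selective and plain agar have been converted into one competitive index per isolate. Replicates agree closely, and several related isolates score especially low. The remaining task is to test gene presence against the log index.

An association analysis finds genes linked to whatever the score measures. This score combines two traits, colonising the root and keeping the marker. RK2 par systems work in most wild rhizobia but fail in some, whose plasmid-free offspring are then tallied as the standard. If only a fraction r stays marked, an isolate that really ties scores r/(2−r), or one third when half stay marked. Genes affecting plasmid maintenance could therefore emerge as colonisation genes. Close replicates offer no protection, because loss can be reproducible too.

The phenotype must be repaired before any model is fitted. First, propagate each marked isolate by itself for roughly 20 generations without antibiotic, recover colonies on plain agar, and transfer at least 100 to selective agar. Next, make the same measurement from plants carrying that isolate alone, at the original harvest age. Take r from these plants. Neither a culture value nor a value from a well-behaved reference strain can replace it, and a contest with the parent cannot separate loss from burden.

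Scores need no change where plant retention is essentially complete. For the others, establish the identity of sensitive colonies from mixed infections by fingerprinting or strain-specific PCR, for which the genomes provide primer targets. A rougher alternative is to divide the resistant count by r and then obtain the standard by subtraction. Recompute each index as [p/(1−p)]/[p₀/(1−p₀)], with p₀ and p the corrected shares at the start and end. Where loss is heavy, measure again using a chromosomal marker shown not to disadvantage the isolate against its parent.

Nodule occupancy supplies a final check. An apparently scarce strain that fills many nodules may have lost its marker, although the two abilities need not agree. Because the standard is unmarked, marker-free nodules require typing.

Now run the association on the revised log indices, allowing for relatedness. Low scores that survive these checks belong in the analysis.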